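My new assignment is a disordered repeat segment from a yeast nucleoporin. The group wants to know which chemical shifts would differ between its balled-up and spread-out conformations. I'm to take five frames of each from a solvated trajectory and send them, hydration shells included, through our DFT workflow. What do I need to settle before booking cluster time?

Five frames per conformation, each carrying its own waters, is what catches my eye. At that sampling depth, waters remove most of the DFT separation between very compact and very extended states of a disordered, proline-rich peptide, even as amide proton shifts improve. I don't know whether this nucleoporin follows suit, and results aren't uniform across labs, so I need my own comparison.

First comes PPM, which needs no cluster time. I'll score every nucleus it covers as |difference in means| / pooled standard deviation, with a pass mark above 3.29. I won't favour any atom type, and I expect few passes.

Should I need DFT, I'll write down several residues in advance and calculate their frames twice in COSMO continuum (dielectric 78.4), once without waters and once with those within 4 Å. Failure in both means trying different residues. A higher score without waters wouldn't prove greater accuracy. I'll keep the shell wherever useful separation holds, and if it consistently lowers the scores, I'll book the full screen in continuum alone.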